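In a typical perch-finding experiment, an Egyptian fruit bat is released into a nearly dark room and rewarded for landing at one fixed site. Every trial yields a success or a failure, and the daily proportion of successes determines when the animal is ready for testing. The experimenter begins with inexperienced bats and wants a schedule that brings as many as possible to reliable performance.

Consider what produces a success. The bat must either detect the perch or remember where it is. A newcomer has no memory of it, so its first rewards depend on detection. In this species sight reaches farther than sonar, and dimming the room should therefore make discovery harder. Few discoveries mean few rewards and little learning. An experienced bat escapes this cycle because memory brings it close to the target.

It follows that the memory should be built while the bat can see well. Train at about 28 lx, from varied release points, to 80% success on two consecutive days. Because that memory concerns a place, keep the perch and layout exactly fixed. Because lit success does not establish dim performance, lower the light to the test level and retrain to the same criterion before testing. Count landings after circling as successes.

This explanation is plausible but unproven. Check it by shifting the perch on at most one mid-session trial daily and watching for approaches to its former site. The schedule is unsuitable for studying learning without vision.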